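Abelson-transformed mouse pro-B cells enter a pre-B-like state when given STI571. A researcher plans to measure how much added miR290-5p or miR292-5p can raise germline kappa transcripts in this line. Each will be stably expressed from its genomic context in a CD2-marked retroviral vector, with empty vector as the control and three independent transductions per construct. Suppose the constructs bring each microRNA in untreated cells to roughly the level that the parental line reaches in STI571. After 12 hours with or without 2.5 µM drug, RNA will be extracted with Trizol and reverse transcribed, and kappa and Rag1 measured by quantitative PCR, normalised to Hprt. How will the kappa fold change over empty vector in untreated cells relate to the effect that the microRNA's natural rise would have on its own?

My first concern is dose, because an overexpressed microRNA can repress weak targets that it normally spares, or compete for Argonaute. That would need levels well above the natural range. Here the constructs bring untreated cells to roughly the drug-induced level, so I can set that aside. Drug-treated transductants may exceed it as endogenous expression rises, but they are not the comparison in question.

I also wonder about the other arm of each hairpin, since a genomic construct can yield the 3p strand too. However, the natural rise comes from the same precursor, processed by the same machinery, so the construct should reproduce that mixture reasonably well. This limits strict attribution to the 5p strand without making the effect artificial.

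Then there is timing. Stable expression lasts for days, whereas the natural rise develops over hours, so slowly decaying target proteins have longer to fall. That could make the response somewhat fuller than at 12 hours, but it remains the effect of a physiological dose, and I see no particular reason to expect a large distortion.

I would therefore expect the kappa fold change over empty vector in untreated cells to approximate what that microRNA's natural rise would achieve on its own, once established. It will probably be much smaller than the full STI571 induction, because inhibiting Abl activates kappa through other routes too, and it does not measure any cooperation with those routes.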